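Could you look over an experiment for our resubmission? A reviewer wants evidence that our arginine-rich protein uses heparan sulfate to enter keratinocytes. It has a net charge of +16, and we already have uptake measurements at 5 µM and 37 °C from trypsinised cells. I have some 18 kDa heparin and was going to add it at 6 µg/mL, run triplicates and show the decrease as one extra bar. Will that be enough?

That bar could go up. Your chains are at 6/18 = 0.33 µM, giving 15 proteins per chain, while each chain's roughly 80 charges accommodate only about five. Long chains can aggregate surplus protein and increase uptake severalfold, probably by endocytosis. The evidence is limited, and low doses inhibit in some hands, so the ratio cannot tell us which you will see.

1. Replace the single dose with 0, 2, 6, 18, 54 and 150 µg/mL before committing to replicates. Sites roughly match protein at 18. Use 54 or above, a threefold excess of sites, for the reviewer's competition control.

2. Check protein alone and low-dose and high-dose mixtures by dynamic light scattering. Do not clarify them before dosing.

3. Repeat any enhancing dose at 4 °C beside a cold protein-only control, and try a 20-sugar fragment at 37 °C. Particles, inhibition in the cold and no boost from the fragment together indicate aggregate endocytosis.

4. Add heparinase-treated cells. They address the reviewer's question directly, and a rise with low-dose heparin would not contradict a requirement for heparan sulfate.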